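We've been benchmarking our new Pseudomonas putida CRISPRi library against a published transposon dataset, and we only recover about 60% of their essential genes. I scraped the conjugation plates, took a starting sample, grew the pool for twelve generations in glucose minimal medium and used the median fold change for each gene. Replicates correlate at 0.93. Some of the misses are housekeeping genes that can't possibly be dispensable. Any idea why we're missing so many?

My best bet is that your starting sample was already depleted. If dCas9 is constitutive or leaky, guides against essential genes drop out while colonies grow on the conjugation plates, leaving little to lose afterwards. Replicates would still agree well.

The quickest test is to compare guide abundance in the plasmid or donor pool with your starting sample, then plot the individual guides for about twenty missed housekeeping genes. That separates the main causes:

1. If guides are present in the donor but scarce at the start, they were lost early. Rescore against the donor pool, applying your minimum count filter to that sample alone. Next time, use tightly controlled inducible dCas9 and scrape as soon as colonies appear. Guides also missing from the donor need recloning.

2. If some guides drop sharply while others stay flat, weak guides are diluting the median. Keep those that pair with the nontemplate strand, favour the first half of the gene, and try MAGeCK RRA with your non-targeting guides as controls.

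3. If most guides drop only modestly, knockdown is too slow or incomplete. Existing protein takes several generations to dilute, and many enzymes are made in excess. Extend to 20 to 25 generations by serial dilution, maintaining any inducer and at least 500 cells per guide, and sample along the way.

4. If guides stay flat against less obviously essential genes, question the reference. Transposon calls depend on strain and medium, and short genes can lack insertions by chance. Benchmark against ribosomal protein genes or genes essential in several datasets, and don't expect complete overlap.

Also check whether the misses were actually scored, since genes removed by a count filter easily get recorded as nonessential.

If nothing stands out, clone two guides each for five missed genes and measure growth and transcript levels. Poor repression would point to dCas9 or guide expression as the thing to improve before rescreening.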